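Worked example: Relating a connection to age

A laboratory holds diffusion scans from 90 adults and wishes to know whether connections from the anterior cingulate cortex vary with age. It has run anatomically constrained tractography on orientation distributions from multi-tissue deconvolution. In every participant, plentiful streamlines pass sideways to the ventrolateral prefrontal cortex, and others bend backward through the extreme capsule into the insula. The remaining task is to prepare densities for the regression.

Before modeling these densities, recall how they can go wrong. Fibers leaving the anterior cingulate laterally must cross the cingulum, forceps minor and anterior thalamic radiation. When those bundles dominate the orientation distributions, streamlines are carried forward or backward, and a real connection appears absent. The warning sign is a scarcity of lateral streamlines together with mainly anterior–posterior orientations along the way. In that circumstance, it can help to divide each direction's amplitude in the crossing region by its standard deviation across participants.

Here, however, both pathways appear in everyone and follow the course known from macaque tracing. The streamlines are getting through, so there is no missing route to recover. Reweighting would only add an adjustment that is untested with multi-tissue deconvolution.

The laboratory should therefore keep its orientation distributions as they are. It should count the streamlines reaching each target, normalize the counts in the same way for all participants, and regress them on age with the usual covariates, such as head motion. The results should be described as streamline densities, which are not axon counts.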